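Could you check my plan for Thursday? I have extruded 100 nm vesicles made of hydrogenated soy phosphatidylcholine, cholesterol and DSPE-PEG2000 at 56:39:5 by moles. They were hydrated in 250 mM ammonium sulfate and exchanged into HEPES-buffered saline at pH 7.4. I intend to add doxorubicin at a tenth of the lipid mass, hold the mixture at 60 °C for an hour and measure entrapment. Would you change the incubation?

Keep it as planned. Heating is a concern with Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and appear to lose their gradient when hot. Your membrane is built on hydrogenated soy phosphatidylcholine, a rigid phospholipid. With cholesterol, it holds the gradient at 60 °C and needs warmth to admit drug at a useful rate. Your neutral buffer is also suitable.

Incubate for the hour, cool, and remove free drug on a desalting column. Dissolve samples taken before and after the column, and divide recovered drug by total drug, correcting for dilution.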